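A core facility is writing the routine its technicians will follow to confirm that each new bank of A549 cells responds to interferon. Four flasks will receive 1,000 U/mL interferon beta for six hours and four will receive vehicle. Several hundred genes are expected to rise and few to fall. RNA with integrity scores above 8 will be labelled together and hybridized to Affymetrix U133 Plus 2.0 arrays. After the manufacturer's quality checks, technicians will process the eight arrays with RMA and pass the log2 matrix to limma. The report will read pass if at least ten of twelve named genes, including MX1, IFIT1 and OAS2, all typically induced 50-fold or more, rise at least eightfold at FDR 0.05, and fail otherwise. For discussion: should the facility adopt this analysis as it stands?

My first hesitation is that RMA uses quantile normalization, which forces all arrays to share one intensity distribution, while interferon moves genes mostly upward. If a report later proved wrong, could that assumption be responsible? Several hundred genes are a small share of roughly 54,000 probe sets. They could crowd the bright tail enough to compress the largest changes and make some unchanged genes appear slightly reduced. That would matter if I wanted exact fold changes or a list of repressed genes, but I only need a verdict on twelve strong responders.

How much room do I have? A 50-fold induction is about 5.6 log2 units and the cutoff is 3, so the measured response would have to shrink more than sixfold, in at least three genes, to fail a good bank. RMA's background handling and probe saturation add compression, but I would not expect that much for genes rising from low baselines to abundant expression. The ten of twelve rule also tolerates a couple of poor performers.

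Could an unresponsive bank pass instead? I see no credible way for normalization to create eightfold increases in ten prespecified interferon genes. The RNA is intact, labelling is done together, and vehicle flasks provide the direct comparison. Four flasks per arm should give limma ample power for effects this large. They represent only one bank, but that bank is exactly what is being tested.

Inactive interferon could fail a good bank, though that would produce a conspicuous failure and is no fault of the analysis. The high dose could conceal a modest loss of sensitivity, but the report claims only that the cells respond.

None of these concerns is likely to change the verdict, and I am highly confident that the facility should adopt the analysis as written.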